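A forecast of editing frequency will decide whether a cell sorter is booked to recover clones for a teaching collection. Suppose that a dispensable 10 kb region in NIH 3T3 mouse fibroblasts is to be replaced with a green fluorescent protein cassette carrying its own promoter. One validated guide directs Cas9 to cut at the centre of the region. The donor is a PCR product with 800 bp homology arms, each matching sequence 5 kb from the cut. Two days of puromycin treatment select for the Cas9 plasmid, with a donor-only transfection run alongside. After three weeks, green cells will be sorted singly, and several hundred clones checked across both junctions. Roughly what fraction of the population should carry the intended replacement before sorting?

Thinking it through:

Arms of 800 bp would be ample beside a cut, but these match sequence 5 kb away on either side. Can the broken ends use them? Homologous repair begins with resection, which exposes single strands that search for a template. The DNA next to this break matches nothing in the donor. Each end would need about 5 kb of resection to expose useful sequence, and then the long unmatched tail would have to be removed. That is possible but uncommon, while end joining readily reseals the break and often destroys the guide site. Even ordinary replacement usually reaches only a few percent in these cells, and a penalty of tens to hundreds of times would put this design around a few in ten thousand.

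Would puromycin make up the shortfall? It enriches for cells that received Cas9, so cutting should be frequent, but it does nothing to bring the ends closer to the homology.

What else would make cells green? With its own promoter, the cassette can be expressed after random integration or capture at the Cas9 break, with the 10 kb region still present. The donor-only control estimates random integration but cannot show capture at the cut, so an excess over that control would not demonstrate replacement. Could leftover free donor also contribute? Three weeks of division should dilute it away, so I can dismiss that.

Would screening several hundred clones compensate? Checking both junctions should reject the wrong events. But if one percent of cells are green and 0.01 percent are correct, 300 green clones yield about three successes, and a tenfold lower rate probably yields none.

My forecast is below 0.1 percent, plausibly 0.01 percent or less. I am fairly sure it will be well under one percent, though the exact figure is rough. I would not book the sorter for this design. Use two guides, each cutting just inside one homology arm and absent from the donor, and book for that version.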